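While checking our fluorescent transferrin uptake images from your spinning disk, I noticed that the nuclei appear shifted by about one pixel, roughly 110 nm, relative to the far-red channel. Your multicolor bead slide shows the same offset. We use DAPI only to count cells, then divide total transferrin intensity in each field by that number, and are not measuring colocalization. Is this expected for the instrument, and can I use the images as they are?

Yes, that is expected, and you can use the images as they are. An offset of about 110 nm between DAPI and far-red is normal on a spinning disk. Those channels sit at opposite ends of the spectrum, where small chromatic and alignment differences are most noticeable. Seeing the same shift on the beads confirms that it comes from the optics.

It won't affect your measurement, because moving a nucleus by one pixel changes neither the number of nuclei nor the total transferrin intensity in the field. Just subtract background as usual and use a consistent rule for nuclei touching the edge.

Keep the bead image with your data, since you could use it to register the channels if you ever want to measure colocalization.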